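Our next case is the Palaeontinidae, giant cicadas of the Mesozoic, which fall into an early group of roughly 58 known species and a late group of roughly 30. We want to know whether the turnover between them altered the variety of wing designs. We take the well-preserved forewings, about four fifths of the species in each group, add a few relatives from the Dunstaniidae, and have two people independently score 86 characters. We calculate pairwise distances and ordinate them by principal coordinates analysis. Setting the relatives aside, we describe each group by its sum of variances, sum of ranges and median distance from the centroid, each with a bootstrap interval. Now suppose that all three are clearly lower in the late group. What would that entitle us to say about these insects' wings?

You would be comparing about 46 wings with 24, so I would first ask whether the early group simply had more chances to include unusual forms. That does affect the sum of ranges: for roughly normal scatter, halving a sample of this size trims the range by about 10 to 15%, and ordinary bootstrapping won't correct it. Rarefying the early group to 24 would. However, sample variance is essentially unbiased by sample size, and distance from a group's own centroid should shift by only about 1% here. Unequal numbers cannot reasonably explain a clear fall in all three.

The other step that could alter these wings is fossilisation, which can stretch outlines and erase fine veins. Missing scores can then displace species in the ordination. To create your result, though, the damage would have to be substantial and concentrated in one group. You are using well-preserved forewings, vein branching survives modest distortion, and you retain the same large share of each group, so that is unlikely.

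You would be entitled to say that known late Palaeontinidae had less varied forewings than the early ones in the characters scored. Species typically lay closer to their group's average design, so the contraction goes beyond the loss of a few oddities. The turnover was therefore accompanied by reduced forewing disparity, with variance and centroid distance as your strongest evidence. Whether selection caused that narrowing, or the later insects flew better, would need separate evidence.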